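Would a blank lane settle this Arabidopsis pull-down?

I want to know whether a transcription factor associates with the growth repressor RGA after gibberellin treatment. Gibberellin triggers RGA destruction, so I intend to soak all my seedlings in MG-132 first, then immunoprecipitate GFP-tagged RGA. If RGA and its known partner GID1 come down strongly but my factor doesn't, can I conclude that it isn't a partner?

Not yet, because those controls can improve while another partner suffers. In sterol-treated human SV-589 fibroblasts, MG-132 gives more HMG CoA reductase and associated Insig-1, yet less associated UBIAD1. Whether seedlings behave similarly needs checking.

Give gibberellin to equal batches with and without MG-132, harvesting together once binding has had time but before RGA vanishes. Blot inputs, precipitates and IgG controls for both proteins. Compare your factor's background-subtracted signal without dividing by RGA. If the drug consistently weakens it, drop the drug. If both lanes stay blank despite good RGA recovery, report it as undetected under both conditions.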